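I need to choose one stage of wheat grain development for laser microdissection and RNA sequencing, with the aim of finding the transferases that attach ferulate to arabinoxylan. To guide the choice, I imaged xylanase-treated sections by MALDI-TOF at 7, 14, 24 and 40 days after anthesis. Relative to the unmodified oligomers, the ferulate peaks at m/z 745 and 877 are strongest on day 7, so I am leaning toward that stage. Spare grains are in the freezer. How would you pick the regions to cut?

Hold off on cutting, because your day 7 maps may be pointing you toward acetylation genes. Young wheat arabinoxylan is rich in acetyl groups, which give fragments at 743 and 875. About a tenth of each peak's intensity reappears as an M+2 isotope at your ferulate masses. Your TOF cannot separate these, and they can easily outweigh the real signal.

First, section the spare grains and digest every stage with GH11 xylanase plus an acetylxylan esterase, such as a CE6 enzyme. Verify on a feruloylated standard that it leaves ferulate attached. Avoid alkali, which removes both esters.

Second, raise the esterase dose on day 7 tissue until the ladders spaced by 42 Da are gone, keeping neighboring sections with xylanase only for comparison. Accept a region when 745 and 877 survive the loss of 743 and 875.

Finally, recalculate feruloylated-to-nonferuloylated ratios across the series. The trend may change or even reverse. Dissect the tissue and stage where the new ratio starts climbing, since the transferases are plausibly expressed there.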